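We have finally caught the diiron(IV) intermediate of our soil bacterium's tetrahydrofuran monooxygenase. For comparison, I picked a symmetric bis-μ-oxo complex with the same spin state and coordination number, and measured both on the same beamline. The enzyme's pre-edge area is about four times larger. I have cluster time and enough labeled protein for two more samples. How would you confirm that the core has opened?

Your reference matches spin and coordination number but leaves bridge asymmetry uncontrolled. That alone could produce your fourfold excess in a core that stays closed. The precedent is just one computed structure, so use the cluster to predict distances and isomer shifts for your own open and distorted closed candidates. Their areas are unlikely to separate them.

Use one sample for EXAFS and the other for Mössbauer spectroscopy. Opening is supported by an Fe–Fe separation of roughly 3.2 Å or longer together with nearly equivalent irons. Markedly different irons around 2.8–3.0 Å point to a distorted closed core.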